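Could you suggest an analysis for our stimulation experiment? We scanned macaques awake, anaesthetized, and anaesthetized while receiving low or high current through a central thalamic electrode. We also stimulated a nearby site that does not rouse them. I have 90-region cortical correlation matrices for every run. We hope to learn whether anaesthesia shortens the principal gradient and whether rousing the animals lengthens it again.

Settle your kernels and densities before opening the condition labels. With 90 regions, the defaults keep just nine connections apiece and compress their similarities through normalized angle. They may miss both the shortening and its reversal.

1. Make diffusion embedding with cosine similarity, 10% density and alpha 0.5 your main analysis.
2. Schedule normalized angle runs at 10%, 50% and 90% density. Denser cosine runs are useful too, although the benefits may not accumulate. Exploring alpha is a low priority.
3. Count connected components in each affinity graph. A fragmented graph can produce a hugely inflated range, so if one breaks apart, move all runs to a higher density.
4. Take maximum minus minimum on gradient one. Contrast conditions within a single pipeline at a time, accounting for repeated runs per animal, and publish standardized effects from them all.
5. Inspect gradient two's range as well, along with dispersion, the summed squared distance from the centroid across three gradients.

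The case for cosine comes from few animals and one atlas. Your design offers its own check: lengthening should accompany arousal across pipelines and be absent at the control site.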